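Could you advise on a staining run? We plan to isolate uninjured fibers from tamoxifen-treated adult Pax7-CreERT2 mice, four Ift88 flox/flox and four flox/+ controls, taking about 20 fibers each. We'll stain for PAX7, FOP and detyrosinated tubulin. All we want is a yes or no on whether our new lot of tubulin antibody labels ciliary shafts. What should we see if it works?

Your controls share part of the deletion, and a partly affected reference ordinarily makes an effect look smaller. Removing one Ift88 allele from muscle stem cells can reduce their ciliation and the muscle's regeneration, so these mice would understate what a full knockout does.

That error needs a question about the size of the difference, however. Yours requires only that some cilia be available to stain. Heterozygotes retain them on very roughly a third of their stem cells, which is enough across 80 fibers.

Expect shafts beside the FOP spot on some PAX7-positive control cells, and few in the knockouts. FOP marks the ciliary base and should persist in both. Go ahead with these mice, and accept the lot if you see clear shafts extending from those bases.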